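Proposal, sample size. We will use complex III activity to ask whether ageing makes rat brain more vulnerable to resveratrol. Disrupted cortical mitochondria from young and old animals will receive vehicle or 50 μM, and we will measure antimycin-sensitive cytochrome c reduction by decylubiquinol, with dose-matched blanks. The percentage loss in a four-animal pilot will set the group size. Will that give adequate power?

Review. Your effect size is the gap between two rates, either of which a redox-active treatment could move. When a side reaction draws on an enzyme's substrates, it may speed up once the enzyme is blocked, and the blank then overstates the background.

Here resveratrol may raise the rate with antimycin and leave the total alone, probably by transferring electrons nonspecifically. You could power the whole project to detect an age difference in interference, and call it vulnerability.

A smaller antimycin-sensitive rate does not by itself demonstrate inhibition. Please plot the pilot's total and insensitive rates beside their difference, in absolute units, with confidence intervals for the changes from each animal's vehicle. Four animals may leave the total too uncertain to call unchanged. If the total falls and the background is stable, inhibition is supported, but size the groups on the smallest age difference in loss worth detecting, with a cautious estimate of variation between animals. If the background rises, test for inhibition by oxygen consumption before committing more animals.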